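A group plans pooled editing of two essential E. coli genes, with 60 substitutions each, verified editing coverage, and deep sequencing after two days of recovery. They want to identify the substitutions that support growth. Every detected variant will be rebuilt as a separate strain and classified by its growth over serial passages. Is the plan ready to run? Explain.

Model answer. The screen records presence, which can persist after function has gone, much as stored algae can retain a healthy fluorescence ratio without measurable electron transport. Defective variants of essential genes similarly outlast recovery, for different periods in different genes. Where detection is the final verdict, this inflates tolerance unevenly, and pools need about 15 more generations to approach a common plateau.

Such stragglers may well appear here, but detection only earns a variant its own growth test, which a defective one will fail. Lingering can lengthen the shortlist, but cannot remove a working variant from it or change the final classification. The plan is therefore ready. The group should sequence after recovery, rebuild everything detected, and report the substitutions whose strains keep growing.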